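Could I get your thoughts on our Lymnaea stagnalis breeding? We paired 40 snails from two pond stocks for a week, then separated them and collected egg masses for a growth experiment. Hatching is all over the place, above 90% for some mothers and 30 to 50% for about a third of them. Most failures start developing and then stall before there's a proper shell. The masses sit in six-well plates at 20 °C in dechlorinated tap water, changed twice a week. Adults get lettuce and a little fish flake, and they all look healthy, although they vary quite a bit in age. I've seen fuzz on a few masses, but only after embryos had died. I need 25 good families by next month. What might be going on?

My best bet is the incubation water. A well holds little, so large masses can run short of oxygen between changes, which can look like a maternal effect. Low calcium or copper from the plumbing can also stall embryos. Move each mass into 100 to 200 mL of aerated artificial pond water with about 60 to 80 mg/L calcium, changed every two days.

Next comes egg quality, especially from older mothers, so plot hatching against age or shell length and give the adults cuttlebone and more flake. Parentage is less likely, though pairing doesn't guarantee your cross, since these snails store sperm and can self. Check whether failures cluster by stock or pair. The fuzz is almost certainly just growing on dead eggs.

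To separate these, halve fresh masses from five poor and five good mothers, keeping one half under each regime. You should know in seven to ten days. Rescue points to husbandry, especially oxygen if deaths were concentrated mid-mass, while failure in both halves points to the parents.

You have only about 26 good mothers, so set up 10 to 15 extra pairs of young adults now, ideally virgins. Collect two or three masses per mother, as even 40% hatching may supply enough juveniles, but record hatch rate in case it predicts growth.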